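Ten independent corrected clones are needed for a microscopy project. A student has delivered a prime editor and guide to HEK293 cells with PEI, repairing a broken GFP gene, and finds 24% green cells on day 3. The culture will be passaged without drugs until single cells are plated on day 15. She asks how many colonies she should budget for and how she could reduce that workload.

**1. Will 10/0.24, or about 42 colonies, be enough?**

Probably not. Expect the green fraction to shrink after 72 hours, although the repair is permanent. Corrected cells probably received the heaviest dose of PEI and DNA, leaving them behind their neighbors. A deficit of d doublings changes a fraction p to p/[p + (1 − p)2^d]. One doubling would leave about 14%, requiring roughly 74 colonies to average ten positives.

She should measure every three days until readings level off, record retention as late divided by early, and budget ten divided by the late fraction, plus a margin for chance. The evidence is narrow and the cause unproven, so each cell type and reagent needs its own time course.

**2. Would a drop mean that corrected clones grow badly?**

That requires a separate test. She should sort green and dark cells, allow recovery, and mix green cells 1:1 with dark cells and, separately, with parental cells. If both mixtures hold when read every three days for twelve days, delivery is the likely explanation. Growing cells with and without selection for a reporter-linked marker checks whether GFP is being silenced.

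**3. How can she get more positives per plate?**

She should first try gentler reagents, ranked by late yield on the same day, while still expecting some loss. If that is insufficient, she can integrate editor and guide with piggyBac, link puromycin resistance to the editor through P2A, and select continuously. The promoter should be CAG, since an integrated CMV editor can do worse than transient delivery. Integration results vary, so she needs a transient comparison. If editing is low after a week of selection, she should check editor expression before changing guides.

Before cloning, she should treat the pool with excision-only transposase and apply thymidine kinase counterselection, because some individual clones resist excision. Quantitative PCR then confirms removal, as unexcised cells can survive.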